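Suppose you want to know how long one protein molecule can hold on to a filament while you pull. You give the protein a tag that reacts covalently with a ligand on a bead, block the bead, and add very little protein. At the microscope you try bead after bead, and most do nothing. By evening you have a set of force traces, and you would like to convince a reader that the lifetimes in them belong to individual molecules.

Most people would first count every bead that ever bound and show that the count is low. But a bead can bind once and never again, even with covalent chemistry and careful blocking. Probably a molecule was adsorbed to the blocking layer, and you pulled it off. It inflates your count, and its lifetime may be short because either end could let go.

So begin with mock beads. Leave out the ligand and nothing else: block, add the full fusion protein, wash and assay as usual. Run protein-free beads too, although neither they nor the tag alone can reveal this problem.

Next comes the rule that matters most. A bead is active only if it gives at least two separate loaded events. If mocks pass, wash better or ask for more. Beads that bind once remain in your total and get their own column, but supply no lifetimes.

How long should you wait? With an event rate k, measured on repeat binders, you miss a real molecule in time T with probability exp(−kT)(1 + kT). Make kT about six to lose under 2%, and verify filament contact throughout.

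Now dilute until the active fraction f is near 0.1. Mean occupancy is λ = −ln(1 − f), and the share of active beads with several molecules should be 1 − λexp(−λ)/f, about 5%. To be conservative, recalculate with the one-time binders included.

Collect tens of events per active bead, and take lifetimes only from those that always release in one step. Multistep beads still count as active. Compare their share with your prediction, because it can approach a third.

Finally, confirm that mocks almost never pass, that more protein gives more activity, and that lifetimes agree between beads.

This rule rests on qualitative controls with one protein, so your own mocks matter. It does not apply if pulling irreversibly changes the molecule or rebinding is too slow to see, and it never proves that you have a monomer.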